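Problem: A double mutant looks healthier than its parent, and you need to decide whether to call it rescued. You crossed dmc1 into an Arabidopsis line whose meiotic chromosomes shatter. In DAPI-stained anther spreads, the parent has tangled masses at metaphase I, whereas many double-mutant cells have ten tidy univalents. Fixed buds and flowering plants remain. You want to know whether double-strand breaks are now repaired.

Score anaphase II to early telophase II before deciding. Broken chromatids can pass for whole ones earlier, probably because cohesion holds the pieces against their sisters. That explanation has not been tested directly, so compare the divisions in your own plants.

1. Find about 50 or more of these late cells per genotype, across several plants, for wild type, both singles and the double. Tally metaphase II separately, because sisters are still joined.
2. Record fragments and bridges, and grade severity so that partial repair is not missed. Uneven distribution of whole chromosomes is not breakage.
3. Divide fragmented cells by cells scored for each plant and stage. A larger rise between divisions than in dmc1 suggests concealed damage.
4. Count seeds per silique. Full rescue should approach the low yield of dmc1.

Call repair restored only if late fragmentation stays near the dmc1 level and you have shown that breaks form. If almost every late cell is fragmented, report a milder phenotype with repair still defective.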